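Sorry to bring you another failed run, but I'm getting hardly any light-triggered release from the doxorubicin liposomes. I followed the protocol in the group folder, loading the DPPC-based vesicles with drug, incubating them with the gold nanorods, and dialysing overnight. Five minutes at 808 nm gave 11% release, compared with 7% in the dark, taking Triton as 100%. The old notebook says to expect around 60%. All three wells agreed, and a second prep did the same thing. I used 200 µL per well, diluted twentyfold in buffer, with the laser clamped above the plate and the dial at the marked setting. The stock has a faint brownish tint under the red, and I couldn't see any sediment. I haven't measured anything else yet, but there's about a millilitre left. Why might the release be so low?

My best bet is too little gold to heat the wells past DPPC's transition at about 41 °C. A faint tint diluted twentyfold suggests very little absorbance at 808 nm. Alternatively, the rods have aggregated or reshaped, or the laser is weak or misaligned.

Take a 400 to 1000 nm spectrum of your stock and the original rods. A weak peak near 800 nm calls for more rods or less dilution, aiming for an absorbance around 0.5. A shifted or broadened peak calls for fresh rods. If it looks fine, measure laser power at the plate (typically 1 to 2 W/cm²) and check the beam covers the well.

Also heat a diluted aliquot at 45 °C for five minutes. Good release confirms inadequate laser heating, so try starting at 37 °C. Poor release means checking the lipid recipe, especially cholesterol.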